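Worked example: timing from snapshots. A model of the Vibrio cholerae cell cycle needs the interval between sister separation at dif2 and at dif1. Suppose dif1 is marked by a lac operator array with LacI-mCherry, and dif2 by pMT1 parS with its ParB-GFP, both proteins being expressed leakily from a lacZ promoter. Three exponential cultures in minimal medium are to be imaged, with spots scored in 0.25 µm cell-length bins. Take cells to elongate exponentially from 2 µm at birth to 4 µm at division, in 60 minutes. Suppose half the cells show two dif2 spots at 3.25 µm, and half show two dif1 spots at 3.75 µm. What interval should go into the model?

I first need to turn length into age. With exponential elongation, age is 60 minutes multiplied by log₂(length/2 µm). That puts the dif2 midpoint at about 42.0 minutes and the dif1 midpoint at about 54.4 minutes. Because I am using the fraction with two spots within each length bin, the excess of young cells in an exponential culture needs no correction.

I do wonder whether the tags hold sisters together differently, since both LacI arrays and ParB complexes can do so when heavily loaded. To create this gap, the LacI tag would have to delay separation by about 12 minutes more than the ParB tag, a fifth of the cycle. Leaky expression keeps protein levels low, making such a large difference unlikely. Late dif1 separation also fits the normal retention of the chromosome I terminus at midcell until septation. Swapping the tags would test for a small bias, but I see no reason to subtract one.

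Binning limits the precision, as each bin spans roughly six to seven minutes here. Interpolated midpoints should be better than that, so I would allow a rough uncertainty of a few minutes, too little to erase the gap.

I would enter 60 × log₂(3.75/3.25), or about 12 minutes, with dif2 sisters visibly separating first, at about 42 minutes after birth, and dif1 sisters following at about 54 minutes.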